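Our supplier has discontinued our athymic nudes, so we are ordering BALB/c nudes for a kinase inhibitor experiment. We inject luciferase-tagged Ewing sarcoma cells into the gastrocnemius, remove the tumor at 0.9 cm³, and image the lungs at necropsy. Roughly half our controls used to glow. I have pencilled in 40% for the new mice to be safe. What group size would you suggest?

Score and power this on histology. In BALB/c nudes, expect almost no glowing lungs, although 50–60% of controls may carry metastases. The deposits can stay too small to image, so extra mice will not help.

Fix every lung and examine evenly spaced hematoxylin and eosin sections. Detecting a fall from 60% to 20% takes about 23 evaluable mice per arm, at 80% power and two-sided 5% significance.

Evidence is limited and varies between laboratories, so first compare imaging with sections in about ten untreated BALB/c nudes.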